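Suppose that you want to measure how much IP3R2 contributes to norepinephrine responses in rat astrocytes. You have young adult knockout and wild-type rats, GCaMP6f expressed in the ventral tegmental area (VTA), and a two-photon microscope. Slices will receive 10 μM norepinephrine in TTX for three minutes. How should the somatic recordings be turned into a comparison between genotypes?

The design removes one of several related channels and measures an output that any of them might supply. In such cases the output may shrink or change form without vanishing. An analysis that asks only whether something happened will understate the loss, while one that detects only sharp events may overstate it.

Mouse VTA shows how this can occur, although the evidence is thin. Roughly 90% of knockout somata can still respond, probably through other IP3 receptors, but with a steady elevation about a third as high as the large wild-type oscillations. If rats are similar, counting responders would make IP3R2 look dispensable, and a sliding baseline could erase the elevation and make it look essential. Whether they are similar has to be checked.

Begin with wild types. Even in mice, labs differ without explanation, from almost universal responses at 10 μM to none apparent at 40 μM. If yours are quiet, try hippocampal astrocytes as a positive control. Once VTA responses are established, select somata independently of activity and calculate ΔF/F0 from a pre-drug baseline. Define onset as the whole-field signal exceeding its baseline mean by two standard deviations, and compare maximum amplitude, area under the curve and waveform over the next minute.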